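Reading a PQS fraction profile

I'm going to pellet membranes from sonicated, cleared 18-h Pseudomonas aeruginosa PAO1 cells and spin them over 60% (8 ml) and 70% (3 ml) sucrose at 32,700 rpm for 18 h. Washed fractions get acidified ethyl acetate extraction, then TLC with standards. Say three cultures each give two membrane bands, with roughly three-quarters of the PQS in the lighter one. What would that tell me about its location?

Sucrose gradients separate envelope fragments by buoyant density. The phospholipid-rich inner membrane is lighter and stays near the top of the 60% layer, while the outer membrane, rich in lipopolysaccharide, sinks towards the 70% step. Acidified ethyl acetate recovers PQS from each, and TLC against standards gives its amount.

Sonication can create hybrid fragments, and hydrophobic PQS might exchange between membranes. Extensive fusion, however, would blur the two bands, and exchange would be unlikely to strip the outer membrane, since PQS associates strongly with lipopolysaccharide. Modest carryover could shift the percentage without reversing a three-to-one split. Succinate dehydrogenase and KDO assays provide the routine confirmation of band identity and purity.

Your result would therefore indicate that **most membrane-associated PQS in these 18-h PAO1 cells is in the inner membrane**, with roughly a quarter in the outer membrane, provided you compare whole-fraction totals. That proportion describes the recovered cell membranes, since PQS already released into the medium or in vesicles was left behind at harvest.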